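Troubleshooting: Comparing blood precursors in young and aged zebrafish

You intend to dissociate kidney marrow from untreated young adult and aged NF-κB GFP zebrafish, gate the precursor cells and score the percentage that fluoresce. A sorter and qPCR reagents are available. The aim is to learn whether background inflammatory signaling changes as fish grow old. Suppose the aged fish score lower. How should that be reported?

Report it for now as a lower GFP+ percentage. That number counts cells that are both inside your gate and bright enough to detect, so it need not follow average signaling.

In one NF-κB GFP mouse line, the percentage of positive hematopoietic stem cells (HSCs) declines with age, whereas endogenous readouts obtained separately increase. Those readouts are Il6 mRNA and surface IL-6R and TLR4 in HSCs, and phospho-p65 in the larger stem and progenitor (LSK) population. This is established for that mouse line, and your fish may or may not behave similarly. Work through the following steps, giving priority to the first three.

1. Collect fresh cells from untreated fish of both ages. Sort the whole precursor gate regardless of fluorescence, and save each sample's GFP+ percentage.
2. Measure several endogenous NF-κB target transcripts, including il6, in the sorted cells. Add phospho-p65 if you have an antibody validated for zebrafish. Judge the results collectively, because a gene such as il6 also answers to other regulators.
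3. Set the two age trends side by side. If the endogenous measures fall along with GFP, they support reduced signaling. If they rise, the percentage cannot serve on its own.
4. To characterize inducibility, compare paired stimulated and unstimulated aliquots. The mouse LSK protocol uses eight hours with or without 200 ng/ml LPS plus 1 µg/ml Pam3CSK4.
5. To characterize colony potential, compare positive and negative cells at each age. The mouse protocol plates 500 GFP+ or GFP− HSCs in methylcellulose, replates 5,000 cells after twelve days, and scores colonies twelve days later. For both assays, use culture conditions suited to fish.

Neither of the last two steps identifies why a percentage falls. Responsive cells in a mixture can conceal an unresponsive subset, and poor replating does not demonstrate departure from the gate in a living animal. Write your conclusion about aging from the endogenous results, and present GFP next to them.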